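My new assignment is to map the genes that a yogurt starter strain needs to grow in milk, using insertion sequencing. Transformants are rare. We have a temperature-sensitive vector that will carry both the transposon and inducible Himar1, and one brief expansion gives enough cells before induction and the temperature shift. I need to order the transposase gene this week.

I want the most active enzyme the strain can carry for as long as production takes. With such a short expansion on a temperature-sensitive plasmid, that means trying hyperactive C9 first. Starting weaker or adding a riboswitch could needlessly cost insertions. Colonies alone won't show stability, because losses from leaky transposition can accumulate, so I'll grow transformants under selection at the permissive temperature beside empty vector for the full production period. If C9 transformants fail or decline, I'll switch to E137K alone under promoter and riboswitch control, recheck stability and induce more cells.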